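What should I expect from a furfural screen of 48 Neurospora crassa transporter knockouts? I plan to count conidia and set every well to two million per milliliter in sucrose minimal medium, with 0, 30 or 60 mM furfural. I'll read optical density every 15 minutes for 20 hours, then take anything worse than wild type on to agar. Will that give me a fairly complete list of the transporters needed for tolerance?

Uneven inoculum is what most people would query, but you are counting conidia for every strain, so that is covered. Look instead at the order of your tests: the second only ever sees what the first has passed to it. In any such arrangement, confirmation can remove false hits but can never recover a missed one. If the two tests respond to different aspects of growth, a whole class of defects can vanish without leaving a sign.

Your first test follows early submerged growth, and your second follows a colony spreading for days. In Neurospora, a transporter deletion can do roughly 40% worse than wild type on 60 mM furfural agar while showing no extra lag or inhibition in wells. The reason is unknown, though early absorbance may mostly reflect germination and initial biomass. Expect a list that could be too short, with real contributors marked as dispensable. The evidence is too thin to say how many.

To avoid that, put all 48 on agar before discarding any. Spot equal inocula at your three doses, with three independent replicates and concurrent wild type. Measure radii over several days, since 60 mM can stall even wild type for 40 hours. Note the delay, fit the extension rate once growth starts, and compare each strain's treated-to-untreated ratio with that of wild type. Keep the microplates, scoring lag and endpoint inhibition separately, and count germinated conidia at four and six hours. Retain anything reproducibly sensitive on any measure in either format.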